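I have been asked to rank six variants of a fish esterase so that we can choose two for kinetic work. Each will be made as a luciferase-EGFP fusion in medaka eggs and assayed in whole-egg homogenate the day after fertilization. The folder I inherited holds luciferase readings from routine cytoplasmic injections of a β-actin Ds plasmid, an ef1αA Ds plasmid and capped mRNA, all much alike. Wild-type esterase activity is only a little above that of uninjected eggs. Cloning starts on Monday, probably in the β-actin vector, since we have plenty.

If the wild type barely clears background, I won't be able to separate the weaker variants. I need more enzyme before I can rank anything.

Those similar readings all come from the cytoplasm. We inject there because little passes from medaka yolk into the embryo, but I am grinding up the entire egg, so protein made outside the embryo counts too. Moving to the yolk should raise ef1αA activity about 3.5-fold, whereas β-actin falls somewhat and mRNA gains little. The apparent tie conceals a roughly fivefold gap between promoters in yolk. I therefore want ef1αA and yolk injection together.

1. I will clone the fusions under ef1αA in the Ds vector, checking that the esterase tolerates its tag.
2. I will mix 10 ng/µL plasmid with 100 ng/µL Ac transposase mRNA. Doubling the DNA would just kill more eggs, and I don't know what leaving out Ac would do.
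3. I will seat one-cell eggs in wells, in any orientation, and put 2–4 nL into the yolk.
4. I will inject a quarter more than usual, expecting about two thirds to survive.
5. I will keep them at 28°C and collect at one day, before activity declines. Nearly all survivors should glow, mainly in the yolk.
6. I will homogenize 40 fluorescent eggs, yolk included, per 50 µL of buffer and assay the cleared supernatant beside uninjected controls.
7. I will subtract background and divide esterase activity by luciferase from the same lysate, so that better expression doesn't pass for better catalysis.

The evidence for this gain comes from one reporter in one strain. Before making all six clones, I will try the wild type with both promoters at both sites and compare lysate activity per unit of total protein. Counting green eggs would hide the differences.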